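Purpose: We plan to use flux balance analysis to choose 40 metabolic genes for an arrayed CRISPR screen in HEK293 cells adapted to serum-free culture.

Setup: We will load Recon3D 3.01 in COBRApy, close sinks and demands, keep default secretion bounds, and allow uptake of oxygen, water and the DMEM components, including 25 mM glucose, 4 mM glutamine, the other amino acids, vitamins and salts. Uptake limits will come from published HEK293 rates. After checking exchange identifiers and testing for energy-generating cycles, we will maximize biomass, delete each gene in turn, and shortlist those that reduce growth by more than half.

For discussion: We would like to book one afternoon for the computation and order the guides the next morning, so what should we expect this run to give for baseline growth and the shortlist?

The biomass reaction bundles amino acids, nucleotides and several lipids in fixed proportions, so if even one ingredient cannot be made, growth is zero however plentiful the others are. What matters first is whether our allowed inputs reach every ingredient.

DMEM covers glucose and the essential amino acids, so bulk carbon and nitrogen should be fine. Our identifier check should catch accidentally closed uptakes, and the cycle test addresses growth on free energy. Imperfect HEK293 uptake rates would mostly change the size of a positive answer. None of those checks shows that biomass can be made at all.

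Lipids are the weak point. DMEM supplies choline and inositol but no fatty acids or complex lipids. Human cells can make much of their own lipid, but Recon3D builds generic phospholipids through pooled acyl groups, and those routes may depend on an imported lipid or on a sink we are about to close. Our cells' growth without serum offers little reassurance, because serum-free formulations usually contain supplements beyond DMEM, and living cells can adjust their membrane composition while the model cannot.

We should therefore expect zero baseline growth as the likeliest result, although we cannot be sure, or name the blocked ingredient, without running it. The solver could still report an optimal solution, since zero growth is a valid answer. Every deletion would then also give zero, and our shortlist would be empty, undefined or filled by numerical noise, depending on how we coded the threshold.

Reopening all the sinks would probably restore growth, but it would supply metabolites for free and hide the genes that make them. Any lipid we add has the same effect on its own pathway, so the repair will partly decide which 40 genes we pick.

We should book the afternoon as a diagnostic session and leave the order unscheduled. Before any deletions, we will test production of each biomass ingredient with a temporary demand reaction, then fix any blocks using our actual medium recipe or a justified reaction correction. Guides can follow once that model grows at a plausible rate, around 0.02 to 0.03 per hour.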